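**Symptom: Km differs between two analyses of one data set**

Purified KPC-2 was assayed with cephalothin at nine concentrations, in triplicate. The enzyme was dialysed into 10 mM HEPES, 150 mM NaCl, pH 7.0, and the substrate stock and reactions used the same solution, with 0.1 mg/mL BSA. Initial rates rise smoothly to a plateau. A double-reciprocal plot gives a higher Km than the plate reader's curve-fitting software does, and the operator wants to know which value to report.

The usual approach is to fit the Michaelis–Menten equation directly and report its constants, and its flaw is that a good fit cannot reveal a competing buffer. That matters when KPC-2 is assayed in phosphate, which inhibits it with a Ki near 7 mM. The customary 50 mM raises Km and inhibitor IC50 values severalfold. The remedy in that case is dilute HEPES with NaCl, checked by varying buffer concentration at constant ionic strength.

Here, however, the enzyme, substrate and reactions are all in 10 mM HEPES with NaCl. No phosphate is supplied, and HEPES is far below its estimated Ki of 300 mM or more. No buffer change or correction is needed. The two estimates differ because taking reciprocals magnifies the errors in the slowest rates. Proceed with the ordinary analysis.

1. Confirm that each rate comes from the early, linear part of its trace, before about 10% of the substrate is consumed.
2. Subtract the slope of the matching enzyme-free blank.
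3. Convert absorbance slopes to concentration per second, using the change in molar absorptivity on hydrolysis and the path length of the well.
4. Fit the untransformed replicates to v = Vmax[S]/(Km + [S]) by nonlinear regression. Use weights if the scatter clearly grows with the rate.
5. Check that the residuals show no trend and that the substrate concentrations extend well below and above the fitted Km.
6. Divide Vmax by the active enzyme concentration to obtain kcat, and then calculate kcat/Km.
7. Report the nonlinear estimates with confidence intervals, stating the buffer, its concentration, the salt, the pH and the temperature.

Set the double-reciprocal estimate aside. The directly fitted Km can be reported as it stands and compared with published values obtained under matching conditions.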